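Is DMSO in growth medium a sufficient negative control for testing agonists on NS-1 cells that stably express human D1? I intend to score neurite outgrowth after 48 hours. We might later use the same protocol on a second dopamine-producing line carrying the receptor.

No. Your cells supply their own dopamine, which activates D1 and produces neurites in DMSO wells. Deplete it with 10 µM reserpine in control and agonist wells, and score against reserpine plus DMSO. Use 10 µM SKF81297 as the positive control.

For the second line, first compare parental cells at 48 hours with D1 cells given DMSO, SCH-23390, reserpine, SKF81297, or the last two together, each drug at 10 µM. If baselines match and agonist works, keep growth medium. If reserpine reduces excess outgrowth and agonist restores it, adopt reserpine.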